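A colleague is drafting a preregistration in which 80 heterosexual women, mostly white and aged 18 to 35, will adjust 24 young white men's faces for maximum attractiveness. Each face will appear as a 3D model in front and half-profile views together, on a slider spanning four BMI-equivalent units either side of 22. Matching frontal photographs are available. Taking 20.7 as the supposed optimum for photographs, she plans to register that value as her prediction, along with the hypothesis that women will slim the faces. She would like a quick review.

A setting in this task comes from a woman moving a slider until one particular kind of image looks best, and it depends on that kind of image. Women take a little over one BMI unit off frontal photographs of young white men, yet leave two-view 3D models close to the starting weight on average. The formats differ by about 1.4 units. Exchanging student for online raters, or building the photographic transform from different men, matters only about a tenth as much. The draft therefore predicts slimming in a format where it is unlikely to appear.

The best basis for the prediction is a pilot with her own models, since the gap may differ between ways of producing 3D faces.

1. Have pilot raters adjust all 24 men as both photographs and models, randomizing block order.
2. For each rater, calculate the mean 3D setting minus the mean photograph setting. Average these differences and attach a confidence interval.
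3. Run two ranges, such as 18 to 26 and 20 to 28. Means that follow the midpoint suggest indifference or range bias. A mean of 22 on a slider centered at 22 cannot establish a preference for that weight.
4. If she wants to explain any gap, include front-only 3D models. The angled view might reveal more about weight, or the rendering and landmarking might make weight less relevant to attractiveness, and this condition helps separate viewpoint from production.
5. If the gap is stable, try adding it to the photograph value. If it is absent, retain that value.
6. Compare each format with 22 before any pooling, because photographs alone can pull a combined mean below the start.

If registration cannot wait for the pilot, she should drop the slimming hypothesis and enter 20.7 + 1.4, or about 22.1, as her working prediction.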